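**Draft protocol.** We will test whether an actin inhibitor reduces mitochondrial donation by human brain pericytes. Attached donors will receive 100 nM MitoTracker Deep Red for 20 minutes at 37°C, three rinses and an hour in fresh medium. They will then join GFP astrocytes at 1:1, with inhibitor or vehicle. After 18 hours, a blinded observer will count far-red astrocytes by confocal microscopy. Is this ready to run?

**Comments.** The cells that supply the signal will share liquid with cells that can trap it. Wherever a source is still discharging, bystanders collect its output and look positive. When antibody-secreting cells are loaded together into tiny capture cups, stray antibody lands on other cups and makes silent cells seem productive.

Here, rinsing clears external dye, but the pericytes keep releasing more, and the astrocytes' own mitochondria capture it. Both groups will read too high. Since diffusion needs no actin, an effective inhibitor could appear useless.

The donors need about a day without dye before mixing, so revise the draft:

1. Stain the day before, rinse with PBS, and wash five times with 10 mL medium per T75.
2. Rest the attached donors in 12 mL dye-free medium for 24 hours.
3. Discard the medium, rinse, harvest, and wash the pellet twice.
4. Include stained and unstained donors in 0.4 µm inserts for the full 18 hours. The astrocytes beneath should look alike.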